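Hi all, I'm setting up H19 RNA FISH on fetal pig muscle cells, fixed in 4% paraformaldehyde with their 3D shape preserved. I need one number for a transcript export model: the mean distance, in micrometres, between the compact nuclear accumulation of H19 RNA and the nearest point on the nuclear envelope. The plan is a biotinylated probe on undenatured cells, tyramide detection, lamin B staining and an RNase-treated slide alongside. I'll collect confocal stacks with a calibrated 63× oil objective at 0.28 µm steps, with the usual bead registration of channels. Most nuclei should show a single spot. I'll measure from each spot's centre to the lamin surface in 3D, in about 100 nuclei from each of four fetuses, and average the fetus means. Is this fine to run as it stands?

My first question is whether tyramide suits a distance measurement, since it was designed for sensitivity and deposits label around the target. That enlarges the spot, but roughly symmetric spreading leaves its centre in place, and the centre is what you measure. It would matter much more if you wanted the spot's size or edge.

Could the spot be something other than H19 RNA? Undenatured cells make hybridization to the gene unlikely, and your RNase slide should expose signal from DNA, endogenous biotin or peroxidase. A single accumulation also fits an imprinted gene expressed from one allele. As for sampling, 0.28 µm steps are adequate for a typical confocal axial resolution of 0.6 to 0.8 µm, and you can locate a spot centre and the middle of the lamin signal more finely than that. The lamina lies only tens of nanometres from the inner membrane, bead registration handles colour offsets, and averaging fetus means uses the right unit of replication.

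That leaves the scale itself, because your model needs absolute micrometres. An oil objective's z steps equal distances in the specimen only when the specimen's refractive index is close to that of the oil, and you haven't named your mountant. In an aqueous medium, depths would be overstated by roughly 15% or more, taking typical indices of 1.33 and 1.52. Registering channels wouldn't remove that, because both are stretched together, and neither would averaging more nuclei. If your nuclei are flattened, the nearest envelope will often lie above or below the spot, so much of the error would reach your mean. With a matched medium, the concern largely disappears.

So yes, run the design you have, just making sure that you mount in a non-hardening medium with an index near 1.52. I'm confident it will then give you a sound mean distance, with the uncertainty taken from the spread among your four fetuses.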